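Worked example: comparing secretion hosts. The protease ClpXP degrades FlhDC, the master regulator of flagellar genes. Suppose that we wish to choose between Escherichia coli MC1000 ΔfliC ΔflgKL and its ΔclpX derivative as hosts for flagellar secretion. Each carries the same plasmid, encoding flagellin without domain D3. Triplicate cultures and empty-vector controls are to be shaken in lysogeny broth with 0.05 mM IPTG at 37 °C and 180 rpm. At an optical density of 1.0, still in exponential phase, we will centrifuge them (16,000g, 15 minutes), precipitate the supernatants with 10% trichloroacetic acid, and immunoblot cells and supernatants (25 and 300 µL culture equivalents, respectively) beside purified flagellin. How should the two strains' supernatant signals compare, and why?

Removing ClpX stabilizes FlhDC, which increases class II flagellar transcription and should give each cell more basal bodies and export machinery. Both hosts can complete the hook and switch to exporting late substrates such as flagellin. Without the FlgK and FlgL junction proteins, however, they cannot assemble a filament, so exported flagellin stays in the supernatant. Deleting D3 leaves the N-terminal export signal and the C-terminal FliS binding region intact.

The main alternative explanation for a stronger band is leakage, particularly if the ΔclpX cells were more fragile. Because you load twelve times more culture equivalent of supernatant, 1% lysis would give a band roughly 12% as strong as the cell band. To account for a clear difference in a well-exported protein, though, the mutant would probably need several percent more lysis than its parent. That is unlikely in mildly induced, exponentially growing cultures, since E. coli tolerates both the loss of ClpX and pelleting at 16,000g well. Reprobing for a cytoplasmic protein such as GroEL would confirm this, whereas the empty-vector lanes establish antibody specificity.

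It is also possible that flagellin supply, which is set by IPTG, limits secretion. To erase the difference, the parent would have to be exporting nearly everything it makes. Plasmid expression usually leaves an intracellular pool, which your cell lanes will reveal, so supply is more likely to limit the size of the gain than to abolish it.

You should therefore expect a stronger supernatant band from the ΔclpX strain at the same optical density, because stabilized FlhDC gives it more export capacity. The parent should give a weaker band and the empty-vector controls none. The fold increase must be measured against your standards, and the ΔD3 protein will run below full-length flagellin.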